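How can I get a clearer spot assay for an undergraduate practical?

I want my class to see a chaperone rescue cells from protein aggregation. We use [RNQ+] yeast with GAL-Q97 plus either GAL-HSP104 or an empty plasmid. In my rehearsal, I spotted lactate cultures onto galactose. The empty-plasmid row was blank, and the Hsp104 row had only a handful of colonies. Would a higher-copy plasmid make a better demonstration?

Try changing the preculture first. The evening before class, move some of each strain into selective medium with 2% galactose, then have students spot equal densities beside the lactate cultures. Expect solid Hsp104 spots from the preinduced cells and continued inhibition with the empty plasmid, but rehearse once to check the timing.

Direct plating gives Hsp104 little time before Q97 aggregates. Your handful of colonies may well be real rescue, probably in cells that gradually shed their Rnq1 seeds, so have students count them and compare with the empty-plasmid row.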